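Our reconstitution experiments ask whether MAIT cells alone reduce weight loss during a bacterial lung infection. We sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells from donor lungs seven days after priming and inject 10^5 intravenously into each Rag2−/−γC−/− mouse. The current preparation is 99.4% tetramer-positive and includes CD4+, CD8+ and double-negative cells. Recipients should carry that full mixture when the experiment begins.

The tetramer-negative 0.6% matters, because in hosts without lymphocytes, conventional T cells can approach a tenth of the graft within a fortnight.

1. Save the input subset profile so that later changes can be recognised.
2. Inject 0.1 mg anti-CD4 and 0.1 mg anti-CD8 intraperitoneally on days 2 and 6. Do not omit this to protect MAIT cells bearing those markers. The course eliminates detectable conventional T cells, yet the expanded MAIT population has nearly its usual frequency and subset balance, for reasons still unknown.
3. Give no further doses, since preservation is not established under continued treatment.
4. Begin the experiment no sooner than day 14, allowing the graft to stabilise. Interpret any protection as coming from a graft containing all three subsets.
5. Pilot the schedule alongside untreated recipients, because the evidence is thin and confined to lung. Record absolute numbers, as removing contaminants alone raises the MAIT percentage. Rule out antibody masking if CD4 or CD8 staining vanishes.
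6. Include antibody-treated hosts without cells to separate graft effects from treatment effects.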